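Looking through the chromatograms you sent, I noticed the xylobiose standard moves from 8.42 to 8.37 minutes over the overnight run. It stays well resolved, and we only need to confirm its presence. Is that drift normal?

Yes, that's normal. A shift of 0.05 minutes is three seconds, or about 0.6%, which is small for an overnight run. Slight changes in column temperature or eluent composition readily produce that much movement. With the peak still well resolved, it doesn't affect your confirmation of xylobiose, and there's no need to repeat anything.

Compare each sample with the standard injected closest to it in the sequence, since the two will have drifted together. If you want a written acceptance criterion, a window of about 0.1 minutes either side of that standard is reasonable, provided no neighbouring peak falls inside it. For the record, it's enough to say that xylobiose was identified by retention time against a standard eluting at 8.37 to 8.42 minutes.

For future runs, keep the same method and include a standard every ten or so injections, so there's always one nearby for comparison. If a particular sample ever gives a doubtful match, spike it with enough xylobiose to roughly double the peak. A single, taller peak supports the assignment, whereas a shoulder or second peak indicates something else. You can use the present results as they are.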